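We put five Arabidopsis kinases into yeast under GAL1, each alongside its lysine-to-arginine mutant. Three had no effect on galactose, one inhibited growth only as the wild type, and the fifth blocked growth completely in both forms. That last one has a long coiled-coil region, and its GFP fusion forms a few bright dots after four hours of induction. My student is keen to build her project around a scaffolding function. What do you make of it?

My first guess is that the fifth protein is toxic because it aggregates or sticks to something essential when overexpressed. Long coiled coils often do that at GAL1 levels, and a few bright dots would fit. Scaffolding is possible, but yeast may well lack its plant partners, and these results aren't enough to build a project on.

The other serious possibility is that the mutant is still active. Lysine-to-arginine substitutions can leave some activity, and complete arrest could hide a large difference between the two forms. Look back at the glucose plates, since GAL1 leaks slightly: if only the wild type grows poorly there, and fresh transformants agree, activity probably matters. Your kinase may not be potent enough to show this, so equal growth settles nothing. Mutate the catalytic HRD aspartate to asparagine, and compare all three across a range of expression using an estradiol-inducible system. If the wild type inhibits at lower protein levels, activity contributes.

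Alongside that, I'd test the coiled coil alone and the protein without it, checking levels by western blot. Toxicity from the coiled coil alone would locate the effect, though it would fit either explanation. For the dots, use monomeric GFP, confirm that the fusion is still toxic, and look for overlap with Hsp104-mCherry. Overlap, together with protein in the pellet after mild detergent extraction, would favor aggregation. Arrest at low expression without dots would make a specific interaction more interesting.

I'd give her about six weeks for this while she starts looking for plant partners by two-hybrid or proximity labeling. The persuasive evidence would come from Arabidopsis: a knockout phenotype rescued by the kinase-dead protein at native levels, but not by a stable version that cannot bind its partners. It is worth ordering insertion lines now, because getting homozygotes takes time.

Meanwhile, the kinase that inhibits only as the wild type is the safer project, since it already gives her an activity-dependent assay for testing variants and screening for suppressors. Blot the three silent ones before shelving them, as they may simply not be expressed.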